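Acid lipase assays are meant to measure how well a tissue's lysosomes split fat. Yet with fat emulsified in phosphatidylcholine alone, liver lacking lysosomal acid lipase can look normal. That enzyme needs negatively charged lipids for full activity, while other liver lipases work without them.

Yeast two-hybrid assays detect protein binding through a reporter in the nucleus. Cutting off the proteins' membrane anchors seems sensible, but can abolish real interactions, possibly by removing a contact surface or disturbing alignment. Both methods lose sight of something by simplifying its environment.

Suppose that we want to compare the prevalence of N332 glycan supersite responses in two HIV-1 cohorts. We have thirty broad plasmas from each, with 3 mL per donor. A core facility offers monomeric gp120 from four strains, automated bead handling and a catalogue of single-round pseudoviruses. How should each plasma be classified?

One available route, adsorption on gp120, would replace a native assembly with a minimal reagent. Such reagents count only the interactions that survive simplification. Like the plain emulsion or anchorless protein, the monomer lacks its usual company, here the remaining Env trimer. Prevalence could therefore come out too low. The analogy gives neither the size nor the mechanism: anywhere from none to about half of N332-dependent plasmas may be missed, and altered glycans could be responsible.

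Because neutralization that survives gp120 may still target N332, classify on intact Env. Titrate all sixty plasmas against single and double supersite glycan knockouts and their parents. Require losses in more than three backgrounds, preferably across subtypes, and weigh the median loss and fraction of viruses affected. Laboratories report conflicting experience, so check agreement with adsorption within each cohort, giving consistent knockout effects priority.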